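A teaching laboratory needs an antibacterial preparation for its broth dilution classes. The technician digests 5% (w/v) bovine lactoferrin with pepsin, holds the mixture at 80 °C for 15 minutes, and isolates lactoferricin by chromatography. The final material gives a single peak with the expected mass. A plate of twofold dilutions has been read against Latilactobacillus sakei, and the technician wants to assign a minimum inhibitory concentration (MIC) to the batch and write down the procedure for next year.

Begin by asking what is actually in the wells. When the test material is a crude lactoferrin digest, stopping pepsin with heat can raise the MIC as much as roughly twentyfold, although the evidence for that size is narrow. Such a mixture may owe its activity to larger fragments or to peptides acting together, and these need not share lactoferricin's heat tolerance. Crude digests are therefore better stopped by raising the pH to 8.0.

Here the wells contain purified lactoferricin. It tolerates the heating step, and chromatography has removed the other components. The usual procedure is appropriate, and the plate can be read as it stands.

1. Digest the 5% lactoferrin solution at pH 3.0 and 37 °C for four hours, with pepsin at 3% of the protein mass.
2. Heat at 80 °C for 15 minutes, then cool, neutralise and centrifuge to remove insoluble material.
3. Isolate the peptide by the established chromatographic procedure, and confirm its purity and mass.
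4. Remove the chromatography solvents and salts, redissolve the peptide, and determine its concentration.
5. Prepare twofold dilutions in broth and add the same inoculum to each. Include an untreated growth control, a solvent control and uninoculated blanks.
6. Incubate until the control has grown well. Using blank-corrected optical densities (OD), calculate percentage inhibition as 100 × (1 − sample OD / growth control OD).
7. Record the lowest concentration that meets the chosen endpoint, such as at least 50% inhibition, and repeat on separate days. A difference of one twofold dilution is ordinary assay noise.

Label the batch with its MIC, strain, medium and endpoint, remembering that complete inhibition may take more peptide than 50% inhibition. Report the value as that of purified lactoferricin, and keep the heating step in next year's procedure.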